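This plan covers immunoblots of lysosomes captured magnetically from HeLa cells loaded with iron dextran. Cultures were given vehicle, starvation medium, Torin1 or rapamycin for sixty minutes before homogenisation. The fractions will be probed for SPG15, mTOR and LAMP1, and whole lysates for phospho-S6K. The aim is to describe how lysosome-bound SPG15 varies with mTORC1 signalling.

Lysosomes from cells with equally low phospho-S6K can carry very different amounts of mTORC1, since starvation dislodges it and inhibitors keep it docked. Docked mTORC1 may block SPG15 recruitment, although that mechanism is unproven. Regressing SPG15 on phospho-S6K would consequently mix opposite responses. We will instead normalise SPG15 and mTOR to LAMP1 and express each treatment relative to its matched vehicle. We prespecify that SPG15 rises with starvation and falls below vehicle with both drugs. Exposures must keep the vehicle band well above background so that a fall is measurable.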